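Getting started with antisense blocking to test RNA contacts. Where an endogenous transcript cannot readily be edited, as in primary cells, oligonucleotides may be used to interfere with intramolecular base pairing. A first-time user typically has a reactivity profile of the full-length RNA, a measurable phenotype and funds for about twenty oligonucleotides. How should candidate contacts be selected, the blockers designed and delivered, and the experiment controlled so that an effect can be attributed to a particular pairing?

I'd test three contacts, blocking each arm separately, since matching effects from both sides are much more persuasive than a single hit. Favor pairings supported by in-cell crosslinking, covariation or conserved complementarity. Fold the full sequence with and without your reactivities, with no distance limit, and draw candidates from both. Reactivity reflects the dominant conformation in your sample and can hide transient or protein-dependent contacts, so don't reject one just because an arm is reactive or paired locally.

Allocate twelve oligos to two blockers per arm, three to nearby sites outside the helices, four to mismatched or scrambled controls and one to a proven splice switcher to confirm delivery. Order 18 to 22-mers with uniform 2'-MOE or 2'-O-methyl sugars and phosphorothioate backbones. Avoid gapmers, which degrade the target. Extend each a few bases into accessible sequence as a toehold, and screen for off-target matches and known regulatory sites.

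Try free uptake at 1 to 10 micromolar for three to five days. If uptake is poor, use lipid transfection at 10 to 100 nM, or electroporation for suspension cells. Test three doses in three independent preparations, checking viability, RNA abundance and splicing alongside the phenotype.

For hits, probe in cells to see whether the untargeted partner becomes more reactive, which helps distinguish lost pairing from a masked protein site. The strongest confirmation is disruption and compensatory rescue in a reporter, using a tractable cell line if necessary.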